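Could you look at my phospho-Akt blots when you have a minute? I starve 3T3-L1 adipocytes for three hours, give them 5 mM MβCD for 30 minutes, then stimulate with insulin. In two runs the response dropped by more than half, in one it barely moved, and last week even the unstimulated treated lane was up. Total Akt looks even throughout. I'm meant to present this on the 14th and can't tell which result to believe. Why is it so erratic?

My best bet, from your description alone, is uneven cholesterol depletion, with cell stress on top last week. The reduced response is the most plausible result, since depletion disrupts adipocyte caveolae and insulin signaling, but two runs out of four don't establish it.

Extraction depends on MβCD per cell, so variable differentiation, density or volume changes the effective dose. Use equally differentiated cultures, fresh MβCD and a fixed volume. The raised basal lane could reflect membrane damage or rough washes, so use warm medium and check for lifting. Variable insulin or saturated bands could also hide a drop, which even total Akt doesn't exclude.

First, requantify unsaturated exposures as phospho/total Akt relative to each blot's insulin-only lane, because fold over basal exaggerates small baseline changes. Rerun leftover lysates on one gel. If the disagreement disappears, it was the blotting.

Then aim for three repeats with vehicle, MβCD and cholesterol add-back, each with and without fresh 10 nM insulin for ten minutes. Wash out MβCD first, lyse cold with fresh phosphatase inhibitors, and check parallel wells with filipin, since droplet cholesterol can mask membrane loss in lysates. If depletion is consistent but signaling isn't, run an insulin dose response.

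For the 14th, show all four runs as individual points and call the inhibition preliminary.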